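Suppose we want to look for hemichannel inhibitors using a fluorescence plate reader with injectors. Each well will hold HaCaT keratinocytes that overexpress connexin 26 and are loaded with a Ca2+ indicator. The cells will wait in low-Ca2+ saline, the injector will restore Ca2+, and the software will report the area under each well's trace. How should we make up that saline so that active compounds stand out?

The usual approach is to take Ca2+ as low as possible, since that opens hemichannels, but it can remove much of the signal you mean to measure. Think about what the reader integrates. From 60 µM, these cells give a spike within 20 seconds and then a broad wave peaking at two to three minutes. Much of the area lies under that wave. From 20 µM, the wave is gone. Nobody yet knows why, but the consequence is plain: untreated wells look weak, and a good inhibitor has little left to suppress. Summing light from a whole well cannot recover a response that the cells never made.

So give each well 15 minutes in 60 µM Ca2+ at room temperature. Read a baseline, inject to a final 2 mM, and keep reading for ten minutes. Check your injection volume, because the wave needs more than about 0.5 mM. Put matched wells with a validated hemichannel blocker on every plate, and judge each compound against the gap between those wells and the unblocked ones.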